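A protein biochemist naturally assumes that a cold spin removes debris and leaves the product in solution. With particles of the signalling protein BAFF and its soluble receptor, the opposite holds. Their complex precipitates on ice, by an unknown mechanism, and the clear liquid contains little except spare receptor.

Clarity, then, says nothing about recovery. Whenever a preparation divides a sample, the target may favour the part labelled waste. The following case comes from reproductive biology.

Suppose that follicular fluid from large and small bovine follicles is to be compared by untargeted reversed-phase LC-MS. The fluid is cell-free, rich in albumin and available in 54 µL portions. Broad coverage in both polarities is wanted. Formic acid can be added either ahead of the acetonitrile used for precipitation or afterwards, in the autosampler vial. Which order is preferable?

Again a supernatant must speak for the entire sample. The albumin precipitate takes the place of the BAFF pellet, and hydrophobic metabolites bound to it may be the overlooked product. If so, they will read low, and differences in binding could pass for differences between follicles.

The BAFF complex redissolves on warming, but here the aim is to free the target before a pellet forms. In serum and plasma, 1% formic acid before acetonitrile increases signal in both polarities and reproducibility mainly in positive mode, possibly through such release. Lower concentrations and late addition fall short.

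The first order is therefore the better candidate, although follicular fluid needs its own validation. Mix 54 µL with 6 µL of 10% acid, then add 240 µL of cold acetonitrile. Extract five replicates of a pool in each order, and adopt early acidification if peaks grow, variation falls and priority analytes are preserved.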